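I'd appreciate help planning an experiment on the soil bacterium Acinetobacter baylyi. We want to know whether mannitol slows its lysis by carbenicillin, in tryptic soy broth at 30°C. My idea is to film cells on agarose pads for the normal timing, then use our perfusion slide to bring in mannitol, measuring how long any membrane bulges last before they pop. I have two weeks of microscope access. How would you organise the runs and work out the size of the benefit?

Lifetimes like these arise when a β-lactam damages the wall and the membrane pushes through, swells and ruptures. The time this takes can reflect the imaging setup as well as the medium. In E. coli MG1655 given 50 μg/mL cephalexin in LB at 37°C, bulges persist longer on average under perfusion than on pads, with no protectant involved. That is probably because flow breaks some away, leaving them intact but no longer growing. The effect isn't established for your organism, drug or broth, so treat a shift as possible. Your present design would count any such shift as a benefit of mannitol.

I would organise the fortnight as follows.

1. From the first day, accompany each mannitol slide with a flow-only slide. Keep the slide type, flow rate, carbenicillin and medium switch the same, and withhold just the mannitol.

2. Early on, share one culture between a pad and a slide, both with broth and carbenicillin only. Repeat this, and if the lifetimes reliably disagree, rule out pads as a reference for the slides.

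3. Score all recordings the same way, from a bulge's first appearance until it pops.

4. If the slides give longer lifetimes, try giving detachment its own column. Enter when each bulge separates, and present the proportion detached with each condition's lifetimes.

5. Calculate the benefit as the average lifetime with mannitol minus the average on the flow-only slides.

You may ask whether this is sure to work. You can rely on the matched slide to isolate mannitol's effect, whatever the device does and for whatever reason, because both groups experience it. The detachment scoring is only worth a try as a way of explaining a gap. It distinguishes a free bulge's survival from its cell's, but it may leave slides and pads still disagreeing. Spend most of your two weeks on the paired slides, and take your answer from them.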